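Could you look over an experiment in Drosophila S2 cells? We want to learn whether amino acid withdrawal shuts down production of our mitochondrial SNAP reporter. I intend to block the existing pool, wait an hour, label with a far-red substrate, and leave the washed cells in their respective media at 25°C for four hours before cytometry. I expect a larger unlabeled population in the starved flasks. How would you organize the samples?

Add a sample taken directly after washing, because an unlabeled cell at four hours may have made the reporter and then destroyed it. This happens with OMP25-SNAP and Oregon Green in once-divided, activated mouse CD8+ T cells. Virtually all of them label, but autophagy leaves some dark after a couple of hours at 37°C. Your system could behave differently, so it needs its own time course.

First, measure fed and starved cells immediately, beside tag-negative and freshly blocked controls. Look for clear separation from both, and try washing more or using less substrate if it is poor.

Next, put aliquots straight back at 25°C with bafilomycin A or vehicle. The T cell dose is 20 nM, which may need adjusting. Sample at 30 minutes and at one, two and four hours.

Finally, subtract the matching tag-negative median at each time and divide by the corrected initial value. Improved retention with bafilomycin indicates that lysosomes contribute to the loss.

Judge production from the first clean measurement, and adopt the four-hour wait only once the signal proves stable in both media.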